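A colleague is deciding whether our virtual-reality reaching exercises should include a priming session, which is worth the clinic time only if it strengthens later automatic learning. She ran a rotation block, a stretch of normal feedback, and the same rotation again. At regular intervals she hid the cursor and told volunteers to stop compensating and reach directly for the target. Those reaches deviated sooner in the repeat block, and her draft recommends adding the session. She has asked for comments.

The recommendation does not yet follow. People asked to switch strategies on single trials sometimes keep aiming, so

Δprobe ≈ Δimplicit + λ × Δaim,

where λ is the fraction retained. A remembered strategy makes Δaim large early in the repeat block. Modest leakage can then add a few degrees even if automatic learning has declined. An advantage that vanishes as performance converges is especially suspect. Leakage is an inference, so she should test the claim with a measure that needs no switching.

1. Clamp the cursor 15° off target for 80–100 four-target cycles per exposure. Explain that its direction is independent of the hand, and have volunteers ignore it and reach straight. If strategies must remain, collect aim reports before every reach in both exposures and subtract them from hand angle.
2. Close each exposure with about ten no-feedback cycles aimed at the target. Equalize the preceding pauses, because one minute costs roughly a quarter of the adaptation.
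3. Remove residual learning. Reverse the clamp until median hand angle remains within 5° of the target for six cycles, then provide at least thirty true-feedback cycles. After an ordinary rotation, provide at least as many true-feedback cycles as learning cycles. Look for rebound after one-minute breaks.
4. Add an unprimed group with matched true-feedback practice. Such feedback can itself suppress adaptation by several degrees, so without this group she could wrongly conclude that priming harms learning. Washing out without feedback may leave adaptation behind.
5. Specify cycles 3–7 and the final ten in advance, use two-sided tests, and compare full curves by cluster permutation. Early differences are less certain and need more volunteers.
6. Under the clamp, confirm steady reaction times, aftereffects near late-learning levels, and no reported re-aiming.

Clamps capture only recalibration, and tasks differ. She should compare her own exercise with its clamped version before committing clinic time.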